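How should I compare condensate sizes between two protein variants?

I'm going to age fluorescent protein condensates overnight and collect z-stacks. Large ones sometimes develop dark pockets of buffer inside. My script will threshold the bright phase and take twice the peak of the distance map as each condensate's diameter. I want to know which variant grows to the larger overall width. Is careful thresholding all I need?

Best answer: No. Even with a perfect threshold, the distance map stops at internal pockets. A central pocket of diameter d makes a condensate of diameter D read (D − d)/2, roughly half for a tiny pocket.

Check both variants for pockets, confirming enclosure through neighbouring slices. Measure affected condensates manually, edge to edge, and flag those values as approximate. Alternatively, try filling enclosed pockets in 3D in copies of all the masks, and see whether the results match manual widths. Compare the variants only after remeasuring the condensates with pockets.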